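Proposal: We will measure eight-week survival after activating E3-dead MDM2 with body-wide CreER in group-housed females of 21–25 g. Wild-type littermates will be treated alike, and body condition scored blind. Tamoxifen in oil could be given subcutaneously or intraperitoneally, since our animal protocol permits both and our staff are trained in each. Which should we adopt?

Review: The options place the burden of delivery on different tissues, in animals engineered to overreact to stress. In such animals, delivery can become part of the phenotype, and equal treatment of controls won't reveal it because they lack the overreaction.

With p53 primed by this allele, intraperitoneal dosing can produce severe gut damage in mutants only, probably through local stress from the oil, although drug exposure and absorption rate might also matter. Your survival curve would then overstate how much adults need the ligase activity.

Choose the subcutaneous route, which can spare the gut at the same doses without sacrificing recombination. Give 3 mg, followed by 2 mg daily for three days, rotating sites and watching for leaks. As the supporting evidence is slim, start with a few mice, weigh them daily, and establish by allele-specific PCR and p53 accumulation that the healthy mutants really have switched.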